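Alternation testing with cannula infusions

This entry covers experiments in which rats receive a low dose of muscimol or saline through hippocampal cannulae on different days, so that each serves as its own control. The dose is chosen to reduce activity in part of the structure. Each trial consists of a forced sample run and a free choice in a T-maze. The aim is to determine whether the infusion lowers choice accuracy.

1. Schedule both stationary and rotated sessions from the beginning. Partly inactivated rats may compensate with the appearance and texture of the arms, which survive wiping.
2. Set a rotatable cross maze among clear landmarks and block north. Four arms let the start remain south after every turn.
3. Give about twelve standard sessions, then at least four rotated sessions without drug, so that novelty does not confound testing.
4. On rotated trials, remove the rat after the sample and turn the maze 90° or 180° either way. Balance angle, direction and sample side, with no value occurring more than twice running. Constant half turns would teach re-entry into the same physical arm.
5. Reblock north, release from south, and reward the room location opposite the sample, so that arm identity is unreliable.
6. Match handling and delays, ideally near 10 seconds, and counterbalance infusion and task order to keep conditions comparable.
7. Confirm good saline performance and test the infusion-by-task interaction. Rotation may simply be harder, and its support comes from one laboratory's chemogenetic work.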